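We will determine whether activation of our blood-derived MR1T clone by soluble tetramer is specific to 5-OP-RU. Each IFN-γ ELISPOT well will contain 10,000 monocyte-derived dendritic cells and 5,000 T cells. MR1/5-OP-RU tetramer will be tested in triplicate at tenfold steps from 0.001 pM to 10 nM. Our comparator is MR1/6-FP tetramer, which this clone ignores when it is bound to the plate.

Specificity will be assessed dose by dose, with soluble MR1/6-FP added to dendritic cell cocultures at all eight concentrations. Its plate-bound silence is insufficient, because high doses can become stimulatory with dendritic cells present. That possibility rests on one clone, so we will check it in ours. We will graph the control separately against tetramer-free cocultures and report the first concentration at which it exceeds that background, if any. Our primary comparison will use a dose where 6-FP remains at background and 5-OP-RU gives a distinct, submaximal response.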